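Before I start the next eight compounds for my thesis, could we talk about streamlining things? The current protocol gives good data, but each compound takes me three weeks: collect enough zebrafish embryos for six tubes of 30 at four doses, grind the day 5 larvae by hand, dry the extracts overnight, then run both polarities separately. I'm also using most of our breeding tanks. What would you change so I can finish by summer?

I'd cut the larvae per tube first, since 720 per compound is probably what ties up both your calendar and your tanks. On a sensitive instrument, one day 5 larva can give as many usable features as a pool, without blending normal and malformed animals. Results vary between labs, so pilot it first.

- Expose about 16 embryos per dose in individual wells, score them and analyze 8 to 12 singly. That needs only 64 per compound, though it means more injections.
- Replace hand grinding with a bead mill, starting with two 30-second bursts in cold extraction solvent and cooling between them.
- Expose two compounds per spawning, sharing vehicle controls if the solvent and timing match. Start the next pair while those extracts run.
- Try extracting each freeze-dried larva in 500 µL of 80% isopropanol and injecting the supernatant directly. If signal is weak, keep overnight drying, which costs little working time, and reconstitute in a small volume using vial inserts.
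- Use polarity switching if you still get about ten points across each peak in each mode. Otherwise, queue both runs unattended.

Before committing, spend one round on a compound you've already finished, comparing controls and the top dose at one, two and ten larvae per tube against your current protocol. Switch to singles if feature counts hold after blank and QC filtering and your main hits persist. If metabolites you need disappear, use six tubes of the smallest pool that keeps them.

Four paired rounds plus the pilot would take about 15 weeks even at your current pace, compared with 24, and less with overlap. Freeze aliquots of one pooled reference extract now and run it in every batch, diluted to match your samples, so you can compare across compounds.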